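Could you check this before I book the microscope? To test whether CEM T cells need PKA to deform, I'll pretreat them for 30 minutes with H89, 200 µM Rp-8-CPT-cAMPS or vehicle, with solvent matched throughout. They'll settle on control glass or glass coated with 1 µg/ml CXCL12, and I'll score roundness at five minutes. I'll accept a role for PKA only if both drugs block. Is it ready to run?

Most people would worry about H89's poor selectivity, but your second drug already guards against that false positive. My concern is that you give a veto to an inhibitor that competes with something your stimulus may increase. A fixed dose of any competitive blocker loses ground as its rival accumulates, so it can work at rest and fail during the response.

Here the rival is cAMP. You might expect it to fall, since CXCL12 signals through Gi, but in CEM cells it rises rapidly, at least partly through calcium. That is probably why the Rp compound fails on a 1 µg/ml coat, while H89, which competes with ATP, still blocks. Your rule would wrongly dismiss PKA.

Before running, add a 0.3 µg/ml coat, where the same 200 µM antagonist does reduce deformation. Make sure vehicle cells still respond clearly, and compare each treatment with its own unstimulated baseline, because PKA inhibition rounds resting cells. If the antagonist affects only resting cells in your original design, judge it on the weaker coat before blaming H89's other targets, and report both doses.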